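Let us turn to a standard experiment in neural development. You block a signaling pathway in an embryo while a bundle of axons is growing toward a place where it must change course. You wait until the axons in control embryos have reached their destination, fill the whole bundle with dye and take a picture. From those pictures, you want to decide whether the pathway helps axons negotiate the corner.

Measure how much of the bundle continues. In every well-filled embryo, blind to treatment, take the greatest width past the corner and divide it by the width at the corner. Then compare with sibling controls.

Why widths? Guidance often fails for only some axons. They halt, while their neighbors turn correctly and travel the full distance. Angle, length and arrival all look fine, but the bundle thins and your ratio drops. Width only approximates axon number, so go back to the microscope and confirm that fibers really end there.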